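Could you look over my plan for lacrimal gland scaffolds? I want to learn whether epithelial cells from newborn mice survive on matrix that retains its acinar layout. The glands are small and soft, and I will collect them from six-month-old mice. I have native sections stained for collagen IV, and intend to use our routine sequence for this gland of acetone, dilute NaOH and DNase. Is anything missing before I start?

Your routine sequence is a sound choice. The thing I looked for was the age of the scaffold donors. Embryonic or newborn matrix can slump into a dense mass once its cells are gone, and then it pays to crosslink the intact tissue briefly with EDC. At six months, your glands have mature matrix, however soft they feel. You have no reason to add that step.

Dissect the glands cleanly and set one aside as a matched native control. Take the others through acetone, NaOH and DNase at your established concentrations and times, with agitation and thorough rinses. End the alkali treatment as soon as the tissue clears, since longer exposure damages matrix. Complete your normal washes and equilibrate in culture medium.

Section a scaffold from each batch to verify that cellular material has gone and that collagen IV still outlines open acini. Then seed the newborn cells and run a live/dead stain at your chosen times. Record their depth as well, because survival on the surface does not show that they have entered.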